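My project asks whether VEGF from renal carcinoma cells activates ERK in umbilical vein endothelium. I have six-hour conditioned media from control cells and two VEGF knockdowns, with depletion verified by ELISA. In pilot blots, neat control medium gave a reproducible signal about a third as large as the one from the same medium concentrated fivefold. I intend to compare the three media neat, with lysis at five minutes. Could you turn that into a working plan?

Your neat comparison is appropriate. Conditioned medium needs diluting when it pushes responders onto a plateau, where even a large loss of ligand leaves the signal almost unchanged. Your concentrated sample gives a much stronger response, so the neat medium is already well below that ceiling. Weakening it would bring you closer to background.

1. Prepare independent batches with matched producer cell numbers, volumes and collection times, and verify depletion in each.
2. Starve the endothelial cells, then exchange all their medium for warmed, neat control or knockdown medium. Include unconditioned medium as the baseline.
3. Lyse at five minutes and quantify phosphorylated ERK relative to total ERK.
4. In parallel wells, supplement knockdown medium with recombinant VEGF to match the control concentration. Also test control medium with a VEGF-neutralising antibody.

If both siRNAs lower the signal and supplementation restores it, conclude that VEGF contributes. The drop may be partial because other factors also activate ERK. If the signal holds steady with narrow uncertainty, report no detectable contribution under these conditions.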